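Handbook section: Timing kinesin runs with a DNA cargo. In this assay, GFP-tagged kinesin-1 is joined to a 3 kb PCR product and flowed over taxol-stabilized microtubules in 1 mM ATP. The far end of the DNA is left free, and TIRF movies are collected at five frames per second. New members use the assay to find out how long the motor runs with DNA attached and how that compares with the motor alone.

Most people calculate the tiny drag and predict unchanged runs. However, slowly diffusing DNA probably lets detached motors rebind unseen, merging runs.

1. Plan for runs roughly 35-50% longer, and record long enough for a doubling, because this estimate is tentative.
2. Label the DNA in a second color and score its carriers separately, because pooling hides the increase.
3. Fit both groups with one minimum duration and bootstrap their ratio, to measure your own factor.
4. Report the bare duration too, because the DNA value may overstate a single attachment.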